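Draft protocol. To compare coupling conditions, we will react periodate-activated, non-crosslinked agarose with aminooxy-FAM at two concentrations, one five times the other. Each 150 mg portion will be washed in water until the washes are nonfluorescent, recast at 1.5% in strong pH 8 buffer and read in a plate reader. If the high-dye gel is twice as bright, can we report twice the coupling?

Comments. Fluorescein's sensitivity to pH is the obvious concern, but the shared buffer deals with it. The weaker link is that whatever survives washing gets counted as bonded. Material that leaks very slowly from a matrix barely registers in a rinse, however much is left.

Unbound FAM can make up much of an agarose gel's signal after days or weeks in water. The portion given more dye will probably keep more, so you could report improved coupling where there was none.

Compare brightness only after the following treatment, which reduces mobile dye to undetectable levels.

1. Rinse each portion and dissolve it fully in 20 mL DMSO.
2. Precipitate with acetone, filter and soak overnight in 200 mL acetone.
3. Rinse, dry for two days and recast equal masses.
4. Photobleach several spots per gel, with water-washed material as a positive control.
5. Divide the intensity regained by the intensity bleached away, and read the plate only when that fraction plateaus at zero.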